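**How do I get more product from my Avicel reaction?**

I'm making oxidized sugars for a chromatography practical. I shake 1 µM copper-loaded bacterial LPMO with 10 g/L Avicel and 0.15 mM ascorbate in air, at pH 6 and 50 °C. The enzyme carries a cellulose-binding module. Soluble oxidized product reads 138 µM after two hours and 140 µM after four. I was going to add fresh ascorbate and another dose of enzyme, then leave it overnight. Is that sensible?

**Best answer**

Yes, go ahead. Your reaction needs more ascorbate.

There is a case where topping up both can backfire. With around 1 mM ascorbate and a plateau at only a fifth to a half of that concentration, the LPMO may have died with reductant to spare. Enzyme alone can then restart it, while extra ascorbate can cut the yield, probably through peroxide damage.

You started with just 150 µM, however. Each cleavage takes about one ascorbate, and 140/150 is 0.93. Oxidized sites still on the Avicel and ordinary side reactions can easily explain the remainder. New enzyme would have practically no reductant to work with, so there is no reason to spend a day trying it alone.

Your two readings already establish the plateau. I would continue like this:

1. Mix the suspension well and set aside a small unsupplemented portion as a baseline.
2. Prepare a fresh ascorbate stock, because it oxidizes on standing in solution.
3. Add another 0.15 mM ascorbate and 1 µM copper-loaded enzyme to the rest, recording the volumes. The original enzyme may still work, but the new dose covers any activity it has lost.
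4. Shake both portions under the same conditions for about 20 hours.
5. Filter, digest the filtrates with an endoglucanase, and measure the oxidized dimers and trimers by chromatography.
6. Multiply the supplemented result by its volume after the additions divided by its volume before them, then subtract the baseline.

Expect at most about 150 µM of additional product, since that is all the new ascorbate can support. Side reactions may leave you with less. If the gain again comes close to the amount of ascorbate you supplied, that dose is spent too, and you can feed again if the practical needs more material.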